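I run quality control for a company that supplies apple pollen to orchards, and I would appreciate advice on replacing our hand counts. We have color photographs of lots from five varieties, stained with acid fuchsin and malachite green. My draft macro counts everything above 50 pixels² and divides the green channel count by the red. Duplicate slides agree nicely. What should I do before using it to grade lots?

Replace that shared 50-pixel² floor with one for each channel. Viable grains sometimes have small fuchsin-stained droplets beside them, probably leaked cytoplasm. Your macro could count these in green while red ignores them, overgrading an affected variety on both duplicates. One droplet per eight viable grains would make a 64% lot read 72%.

Start by searching each variety's photographs for droplets. Threshold the channels separately, then dilate, fill holes, erode, and watershed. Measure objects you have identified by eye. Place the red floor beneath the smallest aborted grains, and lift the green floor to just beneath the smallest viable grains among your varieties. Keep upper area and circularity limits loose. Total about 1,000 grains per lot and take 100 × green / red.

This behavior is known in grapevine, and I cannot say how common it is in apple. Inspect what the higher floor removes, confirm on overlays that the remaining objects are whole grains counted in red, and compare against hand counts for each variety. Keep grading manually wherever droplets match viable grains in size. Any germination claim needs its own test.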